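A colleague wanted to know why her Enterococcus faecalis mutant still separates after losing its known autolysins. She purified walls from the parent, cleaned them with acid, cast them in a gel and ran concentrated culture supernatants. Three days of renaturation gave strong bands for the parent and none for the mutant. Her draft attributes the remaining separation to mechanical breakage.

Her only substrate was normally cross-linked, stripped wall, which could hide a weak hydrolase. Such a network probably holds together despite limited cutting. She should repeat the gel with autoclaved, poorly cross-linked ΔponA ΔpbpF ΔpbpZ cells from the same background, since another strain's walls may digest worse. She needs unstripped and acid-stripped versions, because removing polymers silences some enzymes and helps others. The benefit is known for only one enzyme, so identically prepared parental cells belong alongside. Further blanks would still not establish mechanical breakage.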